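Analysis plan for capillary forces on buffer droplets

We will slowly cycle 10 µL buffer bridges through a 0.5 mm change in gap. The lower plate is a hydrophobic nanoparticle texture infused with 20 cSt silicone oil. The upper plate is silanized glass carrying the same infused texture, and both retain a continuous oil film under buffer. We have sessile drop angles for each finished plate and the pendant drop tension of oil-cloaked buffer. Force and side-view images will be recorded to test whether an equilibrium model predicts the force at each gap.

We will use the usual model of two lubricated surfaces, each with a nearly constant apparent angle and a freely moving contact line. A different treatment would be needed if oil crossed the bridge onto a plain hydrophobic solid that it only partly wetted. It could then form a pinning ridge, and the angle there would sweep widely as the gap changed. Here the upper glass carries an infused texture with a continuous film, so neither end presents such a solid.

For each gap, we will solve for the bridge shape at fixed volume, including gravity and using the measured sessile drop angles. We will then calculate F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂). In this expression, γ is the cloaked tension, θ and R are the angle and contact radius at the sensor plate, and R₁ and R₂ are the signed principal curvature radii there.

We expect both ends to slide and the stretching and compression curves to lie close together. We will report their differences from the prediction, with no added pinning term.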